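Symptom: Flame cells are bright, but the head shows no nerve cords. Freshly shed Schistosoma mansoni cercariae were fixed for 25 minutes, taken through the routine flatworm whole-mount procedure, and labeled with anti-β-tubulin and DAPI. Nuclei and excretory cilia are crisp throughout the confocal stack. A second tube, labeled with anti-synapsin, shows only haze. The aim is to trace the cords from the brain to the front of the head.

Neural labeling in cercariae is more sensitive to Proteinase K than ciliary labeling is. Even five minutes at 2 µg/mL often abolishes neural tubulin signal while sparing flame cells. The enzyme also impairs synapsin staining, probably by digesting the epitope. If your routine includes it, digesting longer to improve penetration is likely to make matters worse.

Remedy: Stain fresh animals for synapsin with no protease.

1. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, and fix for 2 hours.
2. Rinse in PBSTx (PBS with 0.3% Triton X-100).
3. Permeabilize for 20 minutes in 1% SDS in PBS at room temperature.
4. Rinse, block, and apply primary and secondary antibodies overnight at 4 °C each, washing for over 2 hours between them.

Look for a neuropil ringed by nuclei, with cords leaving it. If these are faint, try tyramide amplification. The loss caused by protease has not been quantified, so confirm the diagnosis by comparing the nerves in digested and undigested aliquots.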